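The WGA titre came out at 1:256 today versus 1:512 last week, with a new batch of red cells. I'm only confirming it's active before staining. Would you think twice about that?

No, one twofold dilution is within the normal variation of the assay, especially with a new batch of red cells. Your WGA is active, so stain at your usual concentration.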